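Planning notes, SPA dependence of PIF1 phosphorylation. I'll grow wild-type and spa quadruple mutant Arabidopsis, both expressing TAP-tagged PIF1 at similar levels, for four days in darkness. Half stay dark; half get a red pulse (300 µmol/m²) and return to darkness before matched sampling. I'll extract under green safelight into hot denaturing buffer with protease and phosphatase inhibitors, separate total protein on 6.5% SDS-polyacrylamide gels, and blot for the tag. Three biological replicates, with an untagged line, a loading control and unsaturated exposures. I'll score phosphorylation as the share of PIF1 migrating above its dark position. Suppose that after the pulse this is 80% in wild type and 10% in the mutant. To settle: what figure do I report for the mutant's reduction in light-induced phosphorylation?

The obvious reading is that the shifted share falls from 80% to 10%. That is a drop of 70 percentage points, or a relative reduction of (80 − 10)/80 = 87.5%. Because I score against the dark position, the dark samples should sit near zero, leaving little to subtract.

What could undo this is that phosphorylation does not always slow a protein on an ordinary SDS gel. If the mutant's PIF1 were phosphorylated just as much in response to light but stayed at the dark position, I would be scoring a failure to shift as a failure to be modified.

However, the wild-type lanes would show that this tagged protein, on these gels, shifts clearly after the pulse. The mutant carries the same protein and goes through the same extraction, and once it is denatured, its mobility depends on its modifications rather than on the plant it came from. The same phosphates would give the same shift. To hide an undiminished response, loss of SPA would have to redirect phosphorylation to a different set of sites that happen not to affect mobility, and nothing here suggests that. The residual 10% also shows that shifted PIF1 can be detected in mutant extracts. Some sites may be silent in both genotypes, but my measure is the share of PIF1 converted to slower forms, which does not require counting every phosphate.

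The straightforward reading holds. I'll calculate the shifted share for each of the three biological replicates and give the mean and spread for each genotype. I'll report that light-induced PIF1 phosphorylation, measured by mobility shift at this sampling time, is about 88% lower in the spa quadruple mutant than in wild type (10% versus 80%, an eightfold difference).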